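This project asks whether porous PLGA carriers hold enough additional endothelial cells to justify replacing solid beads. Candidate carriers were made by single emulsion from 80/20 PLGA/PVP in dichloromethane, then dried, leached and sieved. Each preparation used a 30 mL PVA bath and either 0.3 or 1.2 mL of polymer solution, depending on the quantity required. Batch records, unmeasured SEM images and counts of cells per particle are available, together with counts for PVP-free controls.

We will establish pore size before comparing cell counts, because adding PVP does not guarantee large pores. Dividing oil volume by bath volume places our batches at 1% and 4% v/v. Both miss the expected micron-scale window of 2–2.5%, which lies just above dichloromethane saturation at roughly 1–1.5%. Pores tend to be submicron at 1% and small or absent from 3%. Pooling these batches as "porous" could therefore understate the benefit of porosity.

Since that window is provisional, we will prepare batches with 0.45, 0.60, 0.75 and 0.90 mL per 30 mL, holding other conditions constant. Each will undergo SEM measurement of several particles and an FTIR check for residual PVP. If 2% is confirmed, we will also make 70/30 and 40/60 blends at that ratio to reach pores of about ten microns or more.

Carriers and solid controls of matched diameter will be seeded identically. We will analyze cells per particle against measured pore size, treating independent batches as replicates. The replacement decision will wait until carriers with verified micron-scale pores have been included.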